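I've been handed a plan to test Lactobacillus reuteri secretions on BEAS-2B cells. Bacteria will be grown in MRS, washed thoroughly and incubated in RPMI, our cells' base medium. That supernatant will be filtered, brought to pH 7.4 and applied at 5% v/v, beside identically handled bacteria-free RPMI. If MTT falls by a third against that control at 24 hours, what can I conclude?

Acidification is the obvious objection, but the pH is corrected beforehand. I pause longer over adding so much culture fluid, since collateral injury can masquerade as a specific effect. A vector-encoded protein that kills a nerve pathway can seem to travel between neurons, possibly because dying endings spill the vector.

With MRS supernatants, the collateral injury comes from broth. About 3% can halve the BEAS-2B signal, a tenth of the dose for H69 cholangiocytes, so 5% would wreck even the matched control and I'd need dilutions well below 1%.

But that requires broth to reach the cells. Here it is washed away, and the carrier is the medium they already live in. I'll run the plan at 5% and, if the drop repeats across cultures, conclude that medium conditioned by these bacteria lowers the BEAS-2B MTT signal.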